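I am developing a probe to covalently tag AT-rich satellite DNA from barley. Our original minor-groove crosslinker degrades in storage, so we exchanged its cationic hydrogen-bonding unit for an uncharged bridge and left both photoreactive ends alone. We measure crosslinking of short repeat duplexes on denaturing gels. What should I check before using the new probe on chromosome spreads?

Run both probes on GC-substituted duplexes that the original rejects, alongside your satellite duplex. The old unit may have favored AT-rich grooves while clashing with guanine. Without it, preference could flip, so intact photoreactive ends might tag other DNA and barely touch your repeat.

Include single and double substitutions, match buffers, and keep each probe's best substrate unsaturated. Rank duplexes for each probe by the crosslinked share of crosslinked plus uncrosslinked signal. Switch only if rankings and mapped attachment sites agree. Reversal is unproven for probes like yours, but a satellite-only test cannot exclude it.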